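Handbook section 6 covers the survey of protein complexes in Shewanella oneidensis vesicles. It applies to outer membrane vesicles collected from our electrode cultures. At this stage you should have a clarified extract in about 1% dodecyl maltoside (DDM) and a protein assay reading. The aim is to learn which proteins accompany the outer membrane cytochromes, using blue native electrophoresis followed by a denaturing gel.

Wash the extract by dilution and ultrafiltration before it meets the dye. Clarification leaves dissolved lipid behind, which is the suspected cause of smears that conceal partners.

1. Reserve some unwashed material as a reference, and work cold to protect complexes.
2. Add about nine volumes of native sample buffer with 0.5% DDM, which keeps membrane proteins soluble.
3. Return to the starting volume on a 100 kDa regenerated cellulose filter, because smaller pores trap the roughly 70 kDa DDM micelles. Try short spins at 3,000 × g, mixing gently between them.
4. Repeat on a portion with 0.1% DDM, in case one wash is insufficient.
5. Test the filtrate, since small cytochromes may escape.
6. Assay protein again so that loads match. Immediately before loading, add 0.5 µl of 5% Coomassie G-250 per 20 µl in 0.5% DDM, scaling down for less detergent.
7. Compare zero, one and two washes, because support comes from just one Bacteroidetes species. Adopt the fewest that give tight, aligned spots, and treat new subcomplexes as possible dissociation.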